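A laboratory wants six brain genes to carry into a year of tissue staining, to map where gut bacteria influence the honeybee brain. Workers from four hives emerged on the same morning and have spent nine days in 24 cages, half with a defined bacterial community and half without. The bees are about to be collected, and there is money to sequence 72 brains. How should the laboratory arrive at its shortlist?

Each brain's expression arises from its treatment, its surroundings and how far the bee has matured. Workers mature at different speeds, so by day 8 even dark cages can hold both nurse-like and forager-like bees.

For one gene, let T be the treatment effect, S the difference between states, and p a group's forager-like fraction. The group mean is baseline + pS, plus T if treated. Therefore:

Observed difference = T + (p_treated − p_control) × S.

Because p varies widely among cages, the second term can mimic or cancel T. State can involve roughly ten times as many genes as microbiota, so a simple ranking could buy a year of staining maturation markers. Removing that term requires knowing each bee's state before choosing brains.

1. Collect surplus bees randomly, plus pollen-filled nurses and returning pollen foragers from their hives.
2. Weigh bodies and guts, and score hypopharyngeal glands blind from 1 (degenerated) to 5 (full). Freeze brains and unwashed, unhomogenized, gutted abdomens at −80°C.
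3. Cuticular hydrocarbons track state, so extract abdomens in hexane for ten minutes, concentrate to about 100 µL, and run gas chromatography–mass spectrometry in treatment-balanced batches.
4. Remove failed extracts, non-hydrocarbons, compounds always below 0.1%, and those in under half of every treatment's samples. Divide peak areas by total hydrocarbon area.
5. Apply Ward clustering to Euclidean distances, naming clusters from the references and allowing intermediates. Confirm Bray–Curtis separation and lower weights and gland scores in forager-like bees.
6. Tabulate states by cage and treatment. Test all randomly collected bees with a binomial model of state against treatment, with cage within colony as random effects.
7. If treatment shifts p, the second term contains real effect, so select randomly and report adjusted and unadjusted results. Otherwise balance states, or use only the commoner if the other is scarce.
8. Fit expression ~ treatment + state + batch with those random effects. Check treatment and state gene overlap with a hypergeometric test, then shortlist.

The gain is reasoned rather than directly tested, so compare rankings with and without state.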